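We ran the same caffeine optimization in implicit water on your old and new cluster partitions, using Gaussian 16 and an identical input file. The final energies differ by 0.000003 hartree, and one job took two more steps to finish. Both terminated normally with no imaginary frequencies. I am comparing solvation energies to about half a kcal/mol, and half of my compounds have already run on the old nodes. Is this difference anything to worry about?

No, this is nothing to worry about. The difference is about 0.002 kcal/mol, over 250 times smaller than the precision you need. Different processors or core counts round slightly differently, so an optimization can take a few extra steps and stop at a marginally different point in the same minimum, especially with caffeine's easily rotated methyl groups.

Keep your existing results and run the rest on either partition. As you go:

- Use the same functional, basis set, integration grid and solvent settings throughout.
- Record the Gaussian revision printed near the top of each output for your methods section.
- If a repeated job ever differs by more than about 0.1 kcal/mol, overlay the geometries, since it has probably found another conformer.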